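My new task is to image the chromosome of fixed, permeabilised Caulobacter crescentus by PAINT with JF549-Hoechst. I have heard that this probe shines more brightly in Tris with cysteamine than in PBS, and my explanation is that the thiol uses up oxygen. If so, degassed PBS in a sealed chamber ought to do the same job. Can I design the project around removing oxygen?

I would be building on a guess. Oxygen depletion is possible, but so are triplet quenching and a changed environment around the dye. The two buffers also differ in pH, salt and buffer species, which could explain everything without any help from cysteamine (MEA). Degassed PBS might therefore gain me nothing.

What I can rely on is that the complete recipe works in fixed E. coli, with similar binding times. For JF549-Hoechst, uncertainty drops by less than the third expected for JF503-Hoechst. Caulobacter needs its own check.

I will mix fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, correct the pH to 8.0 afterwards and omit any scavenger. I will record the same cells in that and in PBS at identical settings, alternating the order and washing at least three times between them. My measures will be photons per frame, nearest-neighbour precision before merging, and event duration.

Crediting MEA would also require MEA-free Tris matched for pH and salt. I only need good images, so I will drop the degassing plan and test the full recipe.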